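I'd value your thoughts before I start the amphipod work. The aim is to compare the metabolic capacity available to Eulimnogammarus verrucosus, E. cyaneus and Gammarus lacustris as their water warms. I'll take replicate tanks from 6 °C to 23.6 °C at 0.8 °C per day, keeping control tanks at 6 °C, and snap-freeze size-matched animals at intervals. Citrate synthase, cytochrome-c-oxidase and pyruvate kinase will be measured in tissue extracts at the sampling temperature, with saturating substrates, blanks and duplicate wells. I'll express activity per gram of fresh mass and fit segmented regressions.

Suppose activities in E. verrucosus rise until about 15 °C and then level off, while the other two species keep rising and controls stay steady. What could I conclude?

The obvious reading is that E. verrucosus stops gaining enzymatic capacity at about 15 °C, while the other two keep gaining it. Steady controls argue against time in the tanks as the cause.

What gives me pause is that assay temperature rises with tank temperature. Could the plateau be the enzymes faltering in warmer wells, rather than the animals making less of them? Outright denaturation during a short assay at 15–24 °C seems unlikely, especially for three enzymes together. More importantly, these animals are at the same temperature as their water. If an enzyme works no faster at 22 °C than at 15 °C, that limits the capacity available to them too. The distinction would matter if you were asking about enzyme abundance, but for your question, measuring at the sampling temperature is the right choice.

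So the first reading holds. Above roughly 15 °C, the maximal capacity of these aerobic and glycolytic enzymes stops rising in E. verrucosus, whereas in E. cyaneus and G. lacustris it keeps increasing across your range.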